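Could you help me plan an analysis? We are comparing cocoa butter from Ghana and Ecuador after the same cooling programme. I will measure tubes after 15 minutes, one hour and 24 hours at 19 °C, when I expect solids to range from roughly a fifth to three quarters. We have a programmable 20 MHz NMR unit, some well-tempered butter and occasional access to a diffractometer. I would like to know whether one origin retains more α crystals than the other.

The choice of decay model could decide your answer. The usual Gaussian, damped sinc and liquid term can report something like a tenth to a quarter of the signal as α when none exists, probably because the Gaussian compensates for an inadequate β/β′ shape. A butter with more stable crystals could then seem to retain α. Here is what I would do.

First, prepare replicate tubes for each origin and time. Your least solid samples may scatter by around five percentage points.

Second, program roughly 100 µs of free induction decay (FID) leading into a CPMG echo train long enough to follow the liquid to baseline. This helps separate semisolid from oil.

Third, build a matrix with one row per sampled time and 360 columns:

- Twenty columns represent α as exp[−½(t/T)²], with T stepped linearly from 11 to 13 µs. Resist widening this range.
- Forty represent β/β′ as exp[−½(Bt)²]·sin(At)/(At), with A stepped linearly from 0.145 to 0.190 rad/µs.
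- One hundred also represent β/β′, as exp(−t/T) from 17 to 45 µs. Keep these, since they hold signal the sincs miss.
- One hundred exponentials represent semisolid, from 50 µs to 2 ms.
- One hundred represent liquid, from 2 ms to 1.2 s.

Step the exponential times logarithmically.

Fourth, scan B using your tempered butter and retain the value with the smallest residual for both origins. It should lie around 0.060–0.067 µs⁻¹.

Fifth, solve each full decay by non-negative least squares. Express the α, pooled β/β′, semisolid and liquid amplitudes as shares of their sum. You cannot split β from β′.

Sixth, independently fit each FID with S·exp[−½(t/T)²]·sin(At)/(At) + L·exp(−t/TL), letting all parameters take any positive value. Calculate M₂ = 1/T² + A²/3. Mainly α solid should give about 0.007 µs⁻², and 0.014–0.016 µs⁻² points to β/β′.

Finally, spend your diffraction time on the samples where the origins differ most. The approach is semi-quantitative and lightly validated, and it can show a little false α or appreciable false β/β′.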